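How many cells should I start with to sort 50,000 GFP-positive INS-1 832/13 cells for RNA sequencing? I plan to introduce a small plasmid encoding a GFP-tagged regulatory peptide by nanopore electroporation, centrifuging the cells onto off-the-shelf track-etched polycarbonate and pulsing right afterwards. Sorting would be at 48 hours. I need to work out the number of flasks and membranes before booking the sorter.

**Best answer:** Change the membrane before you do the arithmetic, because it has a large effect on the answer. Off-the-shelf polycarbonate, with or without PVP, gets very little plasmid into INS-1 cells that have only just been spun down. Adding fibronectin leaves you in much the same position. You could grow flask after flask and still sort mostly negative cells. With an alumina coating, delivery is dramatically higher.

Here is how to get a number you can plan around.

1. Have about 12 nm of alumina laid down on PVP-coated membranes by atomic layer deposition at 90 °C. Specify 200 nm pores and about 0.6% porosity. Avoid 300 nm pores, which put more plasmid in each transfected cell but give you fewer such cells and more deaths.
2. Load a counted number of cells and spin for 60 seconds at 200g.
3. Transfer the membrane onto 0.2 mg/ml plasmid made up in Milli-Q water.
4. Across a 0.5 mm electrode gap, apply two 40-second trains of 200 µs, 28 V pulses at 40 Hz.
5. In the pilot, follow YOYO-1-labelled plasmid by flow cytometry immediately after pulsing. Run your stock membrane and a no-pulse control too.
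6. In parallel samples with unlabelled plasmid, measure both the live cell count and the GFP-positive fraction at 48 hours. You will have fewer cells than an untreated culture would, so the fraction alone would overstate your harvest.
7. Multiply that count by the positive fraction and by your sorter's recovery to get usable cells per membrane. Divide 50,000 by the result and round up.

Suppose that one membrane left 40,000 live cells, a quarter were positive and the sorter recovered half. That would give 5,000 usable cells per membrane, so each sample would need ten membranes, and ten times the pilot's starting cells.

Flat pores suit you better than fully coated nanostraws, which deliver more at first but leave the fewest cells by sorting day. Run the pilot on alumina-coated nanopores and book the sorter from that yield.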